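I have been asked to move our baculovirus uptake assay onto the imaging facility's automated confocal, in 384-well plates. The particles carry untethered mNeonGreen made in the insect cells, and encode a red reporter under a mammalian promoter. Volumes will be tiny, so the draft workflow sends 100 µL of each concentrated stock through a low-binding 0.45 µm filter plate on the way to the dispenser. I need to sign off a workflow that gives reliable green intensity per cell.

A filter plate still pushes concentrated virus through a membrane, and that can severely cut delivery of protein lying free under the envelope. The red reporter would hardly change, so I would probably blame dim green cells on the microscope. Envelope shearing is only the suspected mechanism, and I have no grounds to trust low-binding material or a gentler flow.

I will move filtration upstream. After clarifying at 4,000 × g for 10 minutes, I will pass the dilute harvest through 0.45 µm PVDF, pellet at 80,000 × g for 90 minutes and resuspend gently in cold sterile PBS. From then on I will rely on aseptic handling and a contamination culture.

The dispenser is also untested. I will split one stock, dispense half by machine and half by hand, and apply equal, non-saturating transducing units per cell. Then I will image washed cells for green at 4–8 hours and for red at 24 hours. Less green with the same red means cargo loss. If the facility insists on its filter plate, that gets the same check.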